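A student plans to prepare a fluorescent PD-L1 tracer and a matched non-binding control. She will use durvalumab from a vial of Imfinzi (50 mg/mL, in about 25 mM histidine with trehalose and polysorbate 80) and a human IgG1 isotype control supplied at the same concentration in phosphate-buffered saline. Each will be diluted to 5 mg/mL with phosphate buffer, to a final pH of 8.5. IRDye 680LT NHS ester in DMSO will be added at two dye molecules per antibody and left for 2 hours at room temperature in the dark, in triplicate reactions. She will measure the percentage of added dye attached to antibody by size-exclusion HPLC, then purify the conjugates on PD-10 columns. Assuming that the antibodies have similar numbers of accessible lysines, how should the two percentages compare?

A dye molecule entering either tube can acylate the antibody, hydrolyse, or react with another nucleophile. In the control it meets about 33 µM IgG, offering roughly 1–2 mM accessible lysine. With a pKa near 10.5, only about 1% of these amines are unprotonated at pH 8.5, giving 10–20 µM reactive groups, supplemented by the N-termini and a few unusually reactive lysines. These compete mainly with hydrolysis.

In the durvalumab tube, the dye also meets 2.5 mM histidine left after the tenfold dilution, nearly 40 times its own concentration of 67 µM. Histidine's α-amino group has a pKa near 9.2, so roughly 0.4 mM is unprotonated. To be negligible, it would have to be a few hundred times less reactive than a free lysine amine, whereas roughly tenfold is more plausible. Its imidazole can also attack the ester and promote hydrolysis. From the first minutes, much of the dye is therefore consumed by histidine, and waiting two hours cannot recover it. The PD-10 column removes the competitor only after the damage is done.

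Trehalose and polysorbate matter much less, because their hydroxyl groups are poor nucleophiles at this pH.

Durvalumab should therefore show a clearly lower percentage of attached dye, as a rough estimate half the control's value or less, with more dye in the low-molecular-weight HPLC peaks. The conjugates would not be matched in brightness. Both antibodies should be exchanged into the same amine-free phosphate buffer before labelling, after which their percentages should be similar.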